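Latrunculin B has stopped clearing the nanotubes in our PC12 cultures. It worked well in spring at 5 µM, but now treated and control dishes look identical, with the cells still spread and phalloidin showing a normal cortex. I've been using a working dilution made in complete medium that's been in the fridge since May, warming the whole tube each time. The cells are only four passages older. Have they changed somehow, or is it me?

It's almost certainly the working dilution. Latrunculin B loses activity in serum-containing medium, and prolonged storage with repeated warming will have made that worse. Spread cells with a normal cortex tell you the drug isn't acting on actin at all, and four passages are very unlikely to explain that.

1. Go back to a frozen DMSO stock, or dissolve new powder in dry DMSO at 5 to 10 mM. Keep single-use aliquots at −20 °C, protected from light.

2. Dilute to 5 µM in warm medium immediately before use.

3. Compare fresh drug, the old dilution and matched DMSO on sister dishes. Within about 30 minutes, active drug should cause retraction and rounding, with patchy phalloidin staining. Fix without a drug-free recovery wash, because the effect reverses quickly.

If only the fresh dilution works, you have your answer. If neither does, the stock has probably gone too, so buy a new vial. I'd thaw earlier cells only if new drug fails on yours while working on another line.

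For treatments lasting many hours, replenish the drug or titrate latrunculin A, whose effect lasts longer in serum. It's also worth repeating any experiments that relied on the stored tube, since their effective dose is unknown.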